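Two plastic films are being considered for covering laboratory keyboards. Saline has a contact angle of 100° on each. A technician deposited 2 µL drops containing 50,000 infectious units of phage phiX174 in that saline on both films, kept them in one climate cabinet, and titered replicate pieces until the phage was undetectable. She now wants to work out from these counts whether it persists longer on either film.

Most people would simply compare the times at which the two decay curves reach the detection limit. Following a drop from pipette to deposit shows that this is sound here.

A small drop of volume V and contact angle θ forms a spherical cap whose base radius satisfies r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)]. Its dose N dries at a density of N/(πr²). Higher densities stay detectable longer, so when contact angles differ, identical drops can produce different survival times through spreading alone.

Both films have θ = 100°. Each drop therefore covers about 2.5 mm² and leaves about 20,000 units/mm². With dose, volume and footprint equal, there is nothing to correct.

She should fit each film's log titer against log time, excluding time zero and permitting curvature, then solve for the crossing of a shared detection limit. She can report the two times and their ratio with confidence intervals, and read a clear gap as a difference between the films under her test conditions.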